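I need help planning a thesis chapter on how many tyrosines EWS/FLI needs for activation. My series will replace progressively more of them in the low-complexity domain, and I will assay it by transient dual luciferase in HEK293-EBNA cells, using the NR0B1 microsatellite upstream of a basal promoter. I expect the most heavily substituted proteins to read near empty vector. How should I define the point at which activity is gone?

That reporter alone cannot define it. The tyrosine-to-alanine mutant DAF is almost silent on the isolated repeat, yet reaches wild-type levels on the native NR0B1 promoter. Your series could split the same way, so use both from the start.

Put about 1.6 kb of the promoter, with its microsatellite and start site, into a promoterless firefly vector. Make repeat-deleted versions of both reporters to check that induction depends on the repeat. Include wild type, empty vector and an EWS-domain deletion, with proteins at comparable levels.

Calculate F as firefly/Renilla relative to empty vector. One reasonable score is (F_mutant − 1)/(F_wild-type − 1), with the inactive range taken from replicate variation in the domain deletion. Plot one curve for each reporter.

Do not treat a full native signal as full function. In A673 sarcoma cells, DAF activates only about half as many microsatellite targets as wild type and does not restore colony formation. Report a threshold for each reporter, and describe mutants that fail only on the repeat as retaining activity.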